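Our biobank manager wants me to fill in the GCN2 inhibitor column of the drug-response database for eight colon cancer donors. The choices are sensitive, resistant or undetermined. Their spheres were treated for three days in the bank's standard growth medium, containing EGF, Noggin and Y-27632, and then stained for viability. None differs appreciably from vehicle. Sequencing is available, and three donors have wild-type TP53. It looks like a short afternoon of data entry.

I have to enter “undetermined” and note that Y-27632 was present. This ROCK inhibitor can keep alive the core cells that GCN2 inhibition would otherwise kill. That rests on little evidence, with mixed experience among labs, so I should request a direct check.

The request is to grow spheres for roughly three days, rinse them, and cross drug or vehicle with presence or absence of Y-27632. Ordinary rich medium suffices, since compaction creates nutrient gradients. Vehicle spheres must tolerate withdrawal and retain comparable size and compaction. After 72 hours, we stain live and dead cells and take integrated density − (object area × mean background) in the dead channel, separating core from rim. Excess death over the corresponding vehicle only without Y-27632 reveals masking. Cleaved PARP can confirm apoptosis.

The three wild-type donors are the likeliest responders, since TP53 loss appears to prevent this killing. A known wild-type responder should run alongside. Before accepting negatives, I want evidence that the compound blocks starvation-induced ATF4. Glutamine deprivation cannot decide an entry, because labs report opposite effects on survival.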